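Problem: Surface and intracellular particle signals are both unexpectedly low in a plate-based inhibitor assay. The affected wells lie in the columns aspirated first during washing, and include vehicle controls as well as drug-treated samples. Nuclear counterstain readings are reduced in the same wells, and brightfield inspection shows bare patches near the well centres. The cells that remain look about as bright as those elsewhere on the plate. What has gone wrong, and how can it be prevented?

You have most likely lost cells during washing. Bare patches and reduced nuclear signal, with normal brightness in the survivors, mean fewer cells rather than less uptake. Affected vehicle wells show that the drugs aren't the main cause.

The likely causes, in order, are:

1. The first wells dried while waiting to be refilled. The residual film is thinnest at the centre, so cells there die and lift first. Aspirate and refill one column at a time, leaving about 30 to 50 µL in a 96-well plate, and add an extra wash to compensate.
2. Suction or dispensing stripped the cells. Vacuum can be strongest when aspiration starts. Turn it down or use a multichannel pipette, keep the tips at the edge, and dispense slowly down the wall.
3. Weak attachment made either problem worse. Wash with PBS containing calcium and magnesium, avoid overconfluence, and coat with poly-D-lysine or collagen if needed.

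To tell these apart, use a spare plate to compare immediate refilling with your usual delay, each with gentle pipetting and your usual aspiration. Photograph the wells before and after. Loss that follows the delay indicates drying, while loss that follows the aspirator indicates shear. If both gentle and prompt handling still lose cells, coat the plate and, if your staining allows, fix after one wash.

For the existing data, exclude damaged wells using one nuclear signal threshold across all treatments. Normalising to cell number can rescue mild loss, but repeat the plate if the controls were badly hit. Next time, spread vehicle and drug wells across the columns so that wash order can't masquerade as inhibition.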